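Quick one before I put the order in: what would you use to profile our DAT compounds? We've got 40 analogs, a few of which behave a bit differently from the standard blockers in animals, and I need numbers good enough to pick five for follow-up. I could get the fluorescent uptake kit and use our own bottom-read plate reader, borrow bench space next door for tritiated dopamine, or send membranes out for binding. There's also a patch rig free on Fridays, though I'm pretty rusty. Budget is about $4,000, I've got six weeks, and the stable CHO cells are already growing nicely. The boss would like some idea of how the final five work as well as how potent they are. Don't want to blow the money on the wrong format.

I'd order the fluorescent kit for all 40, then confirm the best eight or so with tritiated dopamine next door. The kit suits your cells and reader and makes independent repeats affordable. Pending quotes, allow about $1,800 for kits and plates, $1,500 for radioactive work and $700 in reserve.

- Use week one to validate the assay. Seed about 40,000 to 50,000 cells per well overnight in black, clear-bottom 96-well plates. Preincubate compounds for 15 minutes, then read kinetically for 30 minutes at the kit's wavelengths. Define background with 10 µM nomifensine and aim for a Z′ above 0.5.
- In weeks two and three, run eight-point curves in duplicate on three days, about 30 plates altogether, so price that quantity first. Fit initial slopes, match DMSO, and include a reference blocker on every plate. If that costs too much, triage at two concentrations.
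- Spend week four confirming with about 20 nM tritiated dopamine for roughly five minutes, with ascorbate to limit oxidation. Include the behaviorally unusual analogs even if their potency is middling.
- Keep the last two weeks for mechanism. Run dopamine saturation curves with and without each finalist, then test efflux from preloaded cells against amphetamine to separate releasers from blockers. If Vmax falls and Km looks unchanged, compare IC50s at dopamine far below and well above Km before calling the compound noncompetitive. Transport may populate an inward-facing state that it prefers, making it more potent at high dopamine, which noisy Km estimates can miss.

Outsourced binding is useful if you need affinities for the final five, but 40 full curves would probably exhaust the budget without distinguishing substrates from blockers. Patching can make that distinction, but DAT currents are small and six rusty Fridays is a poor bet. If the unusual analogs prove to be blockers, a later comparison of wild type with the Y335A mutant can help show whether they favor a different conformation from cocaine.

Order one small kit first, and check your compounds for fluorescence and quenching. If the signal window is poor, move the whole screen to tritiated dopamine while you still have the money.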